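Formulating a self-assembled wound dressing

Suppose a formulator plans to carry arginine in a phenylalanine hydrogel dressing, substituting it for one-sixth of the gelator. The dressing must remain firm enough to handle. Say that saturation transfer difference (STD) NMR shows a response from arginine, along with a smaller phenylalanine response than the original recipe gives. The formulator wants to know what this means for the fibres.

The usual reading is that arginine displaces gelator and weakens the dressing. Yet amino acid additives lower phenylalanine STD in stiffer, unchanged and softer gels alike, so arginine may be joining the network.

First prepare an arginine-free gel at the dressing's phenylalanine concentration, and compare gelator STD and dissolved gelator. Treat STD agreement within about 10% as dilution or noise. Lower STD with more dissolved calls for a softening test, whereas without more dissolved, net displacement is unlikely. Then assess incorporation by wet-gel carbon-13 cross-polarisation magic angle spinning NMR, and measure firmness by rheology.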